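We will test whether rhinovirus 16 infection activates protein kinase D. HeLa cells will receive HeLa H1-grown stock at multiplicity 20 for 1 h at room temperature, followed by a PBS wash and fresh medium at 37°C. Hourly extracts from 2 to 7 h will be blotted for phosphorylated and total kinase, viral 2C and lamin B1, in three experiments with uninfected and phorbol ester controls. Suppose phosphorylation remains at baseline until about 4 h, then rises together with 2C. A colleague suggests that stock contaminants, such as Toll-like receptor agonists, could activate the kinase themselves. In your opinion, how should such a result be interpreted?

My first thought is to put the two explanations on the same clock. A contaminant is at its highest concentration during the inoculation hour, and the wash then removes most of it, perhaps roughly 90 to 99%. Receptor signalling to protein kinase D generally takes minutes to an hour. Even if room temperature slowed that response, it should appear soon after warming and then level off or fade. Viral products behave the opposite way, starting scarce and amplifying over several hours. At multiplicity 20, essentially every susceptible cell is infected in the first round, so I would expect a fairly synchronous rise at about the time described.

Could a contaminant act late, through an induced cytokine or slow endosomal uptake? It could, but it would need to leave no trace at 2 or 3 h and then happen to track 2C. HeLa cells also respond weakly to many Toll-like receptor agonists, and stock grown in a HeLa line is not an obvious rich source of them. I consider that explanation unlikely.

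I also notice that sampling begins at 2 h, so a brief pulse caused by binding, entry or a contaminant could be missed. That limits what I can say about the earliest events, but a pulse that has already returned to baseline does not readily account for a new rise at 4 h. The total kinase and lamin B1 blots will show whether abundance or loading has changed.

I would interpret the result as infection activating protein kinase D during the replicative phase, with stock contaminants a poor fit to the timing. It would not show that 2C is the trigger, or that the virus needs the kinase. An equal dose of UV-inactivated stock, which I would expect to give no late rise, would directly confirm the dependence on replication and answer the colleague.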